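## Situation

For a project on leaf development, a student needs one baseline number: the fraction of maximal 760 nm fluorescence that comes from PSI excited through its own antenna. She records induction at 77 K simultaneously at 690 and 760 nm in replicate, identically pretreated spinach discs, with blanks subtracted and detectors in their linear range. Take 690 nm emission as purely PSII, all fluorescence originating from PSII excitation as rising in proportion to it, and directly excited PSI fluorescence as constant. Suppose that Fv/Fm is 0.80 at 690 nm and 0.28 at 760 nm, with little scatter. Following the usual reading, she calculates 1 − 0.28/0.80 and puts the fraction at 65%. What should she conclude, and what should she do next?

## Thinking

Let's see whether anything other than a 65% direct PSI contribution could give her those two ratios. At 760 nm she has a constant part, from PSI excited through its own antenna, and a part that follows PSII. The second part must have the same Fv/Fm as the 690 nm signal, which is 0.80. If it supplies a share s of the maximum at 760 nm, then 0.80 times s equals 0.28. That makes s 0.35 and leaves 0.65 constant.

Could energy spilling over from PSII to PSI be hiding in that constant part? Some transfer happens even with PSII centres open, so it does contribute to the initial fluorescence. But it originates from PSII excitation and therefore follows the 690 nm signal, and dividing by 0.80 already accounts for its initial level. The same holds for PSII's own long-wavelength tail. She cannot separate the tail from spillover, but both belong in the 35%, and her question doesn't require separating them.

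The thickness of the leaf seems a better candidate. Light at 690 nm is strongly reabsorbed, so that channel sees shallower chloroplasts than the 760 nm channel does. Simple attenuation cancels in Fv/Fm. Deeper layers that closed incompletely, or had a lower Fv/Fm, could imitate extra constant emission, but that would violate the proportionality we are given, and nothing in her observations challenges it. Likewise, PSI emission at 690 nm would distort the reference, but that channel is taken as purely PSII.

What about the instrument? A steady background at 760 nm would look exactly like direct PSI fluorescence, and a saturating detector would shrink the variable signal. The subtracted blanks and linear detectors answer those. Recording both wavelengths simultaneously also means that differences between discs cannot create the gap, and the small scatter argues against an accident of freezing.

None of these alternatives survives, so I'm confident in her calculation under the stated assumptions. She should record that about 65% of maximal 760 nm fluorescence at 77 K comes from directly excited PSI, and get on with the leaf development project.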